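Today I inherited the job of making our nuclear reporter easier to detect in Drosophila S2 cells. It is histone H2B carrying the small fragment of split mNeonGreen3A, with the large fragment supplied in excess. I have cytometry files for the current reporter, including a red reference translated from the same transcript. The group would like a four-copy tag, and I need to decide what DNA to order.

I shouldn't simply quadruple this strand, since native repeats barely outshine one copy, probably because they cling to each other. I'll cut the dispensable last three residues, an aspartate and two methionines, from each repeat and leave the spacers. Then I'll add either one or two terminal aspartates, trying both with phenylalanine or tyrosine at position 12. A lone tag can't reveal trouble between neighbors, so I'll compare four-copy H2B fusions against the native four-copy version by median green-to-red ratio. The evidence comes from human cells, so my own measurements must decide.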